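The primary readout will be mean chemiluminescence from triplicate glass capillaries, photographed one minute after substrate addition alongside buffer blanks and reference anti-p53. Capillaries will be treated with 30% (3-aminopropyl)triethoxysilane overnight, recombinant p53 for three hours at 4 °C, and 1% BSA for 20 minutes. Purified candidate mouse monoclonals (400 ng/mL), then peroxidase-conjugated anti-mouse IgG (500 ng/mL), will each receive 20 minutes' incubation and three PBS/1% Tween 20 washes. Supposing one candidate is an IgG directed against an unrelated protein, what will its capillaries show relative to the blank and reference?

An unrelated IgG has no specific site on p53, so light above the blank would require it to be retained some other way. The main possibility is adsorption to the treated glass. Overnight exposure to 30% aminosilane probably leaves a rough, positively charged multilayer, and the conjugate would detect any mouse IgG stuck there. A buffer blank would not reveal this contribution.

The competing amounts make it unlikely to be large. BSA at 1% is 10 mg/mL, or 25,000 times the candidate's concentration by mass. For an illustrative 1 mm bore, each square centimetre of wall is served by 25 µL, containing 250 µg of BSA, against a monolayer capacity of roughly 0.2 to 0.4 µg. Even tenfold extra area from roughness would not exhaust it. The albumin needed for a monolayer lies within about a micrometre of the wall and arrives in seconds or less, so 20 minutes is adequate, and its negative charge favours attachment. The candidate then supplies only about 10 ng per square centimetre to an occupied surface, followed by three washes with Tween at roughly twenty times its usual strength. A good reference antibody might have tens of percent of its input captured. Nonspecific retention would need to reach several percent to look convincingly positive, whereas a fraction of a percent is more plausible.

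The opposite concern is that strong detergent might strip the adsorbed p53 and erase the contrast. However, a coat of roughly 100 ng/cm² provides about 2 pmol of p53, against about 0.07 pmol of antibody at 400 ng/mL. Considerable loss could be tolerated, and nonionic Tween is poor at disrupting established multipoint adsorption or high-affinity antibody binding.

The unrelated IgG's capillaries should therefore show little light, at or only slightly above the buffer blank and far below the reference anti-p53.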